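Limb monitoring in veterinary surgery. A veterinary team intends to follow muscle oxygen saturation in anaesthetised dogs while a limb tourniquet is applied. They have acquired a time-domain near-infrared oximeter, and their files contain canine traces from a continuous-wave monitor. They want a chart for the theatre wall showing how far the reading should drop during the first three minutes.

The archived traces come from a different kind of oximeter. Desaturation rates depend on sampled volume and algorithm, so neither those traces nor oxygen consumption calculations can supply the chart. On resting human forearm, time-domain readings may fall about 4 points per minute, less than half as fast as some continuous-wave readings, despite their potential depth advantage. Dogs need their own values. Pilot the new probe on one defined muscle, confirm absent distal flow, and fit the first-minute slope. Chart baseline minus rate times duration, then check it against the three-minute readings.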